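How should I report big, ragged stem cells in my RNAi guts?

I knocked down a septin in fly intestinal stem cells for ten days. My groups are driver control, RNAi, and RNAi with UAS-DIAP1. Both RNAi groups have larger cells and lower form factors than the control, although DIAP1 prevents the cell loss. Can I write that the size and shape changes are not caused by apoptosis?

Not yet, because you need an age-matched fourth group carrying DIAP1 without RNAi. DIAP1 can make these stem cells bigger, and bigger cells tend to have more ragged outlines whatever their genotype. Your rescue construct might be supplying the phenotype that seems to survive it.

Look at area distributions first. If RNAi plus DIAP1 exceeds DIAP1 alone, you have support for your size claim. If they are similarly enlarged, the answer remains open.

Next, plot form factor against area and get a Spearman correlation for each group. If they are related, select an area window all groups occupy, check that sizes inside it are similar, and run Mann–Whitney tests on gut medians. Read aspect ratio too, since elongation also lowers form factor. If the combination is as deformed as RNAi alone and more deformed than DIAP1 alone, apoptosis is probably not the main cause, though other death pathways could be.

Try other windows, and report cell counts and unadjusted values. Evidence for DIAP1 enlargement is limited, so let your fourth group show how much occurs.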